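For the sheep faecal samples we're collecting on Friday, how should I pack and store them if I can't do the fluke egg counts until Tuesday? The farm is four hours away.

Keep them cool, airtight and unfrozen, and Tuesday will be fine. Fluke eggs barely develop below about 10 °C, so four days in the fridge won't affect a sedimentation count, and you don't need preservative.

1. Collect at least 10 g per sheep, ideally 20 g to allow a repeat. Take it from the rectum with a fresh glove, or pick up pellets you have just seen dropped.
2. Put each sample in its own zip bag with the air squeezed out, or in a well filled screw-top pot. Label it with the animal ID, group and date in waterproof ink, and record the last flukicide treatment.
3. Seal the samples inside a second bag and put them straight into a cool box with three or four ice packs. Put a towel or cardboard in between so that nothing freezes, and keep the box out of the sun.
4. Refrigerate them at about 4 °C on Friday, away from the back wall, where they can freeze. Use a fridge that doesn't hold food.
5. On Tuesday, mix each sample well and weigh out what your method requires, usually 3 to 5 g. Soak firm pellets in water first so that they break up easily. For a flock composite, pool equal weights at this stage, typically 5 g from each of ten sheep.

If you won't have a fridge, replace the ice packs daily. For a delay of many weeks, you can fix a weighed portion in 5 to 10% formalin, although that rules out hatching tests and is unsuitable for most antigen or DNA work.

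If you also want roundworm larval cultures, keep a separate portion unchilled and set it up promptly, because cold harms Haemonchus eggs. It is also worth freezing about 2 g per sheep at minus 20 °C on Friday for a coproantigen ELISA, which can detect liver fluke a few weeks before eggs appear.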